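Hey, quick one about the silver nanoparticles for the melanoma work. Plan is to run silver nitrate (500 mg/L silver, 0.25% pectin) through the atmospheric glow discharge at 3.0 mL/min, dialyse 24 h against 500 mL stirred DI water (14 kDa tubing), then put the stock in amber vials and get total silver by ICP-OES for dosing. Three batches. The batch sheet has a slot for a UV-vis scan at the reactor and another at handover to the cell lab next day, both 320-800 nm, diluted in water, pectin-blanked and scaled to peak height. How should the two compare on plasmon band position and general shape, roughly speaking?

Let's imagine that the cell lab gets a misleading result although both scans and the ICP-OES looked fine. Working backwards, we would suspect that the particles changed in the bag, since total silver says nothing about its form.

Could they have aggregated? We would need to lose the stabiliser or screen its charge. Most pectin is well above 14 kDa, so it stays inside with the particles, at roughly five times the mass of silver. Dialysis also removes salt and acid, which strengthens repulsion between the coats. Substantial aggregation is therefore unlikely, and we would see it as a red shoulder or raised tail even after scaling.

Could the amount of metal have changed? Here we do have a blind spot, because scaling to peak height hides intensity. Oxygen and leftover peroxide can dissolve some silver, while residual ions may continue to be reduced. But even losing a tenth of each particle's mass shrinks its diameter by only about 3.5%, which barely moves the band of a small silver sphere. We would need extensive etching or growth to reshape the spectrum. That is unlikely in one day at room temperature, with short-lived plasma reductants already gone and both ions and peroxide escaping into the bath. Silver lost that way doesn't upset the dosing, because we run ICP-OES afterwards.

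So we should expect the two scaled scans to nearly overlay, with a single plasmon band at roughly 400–420 nm, maxima within a few nanometres of each other, and similar width and tail. There may be small differences near 320–370 nm as nitrate and nitrite leave. Raw height may change, so it is worth recording along with the dilution. A shift beyond roughly 10 nm or a new shoulder would merit investigation, but the likely batch sheet entry is essentially unchanged.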